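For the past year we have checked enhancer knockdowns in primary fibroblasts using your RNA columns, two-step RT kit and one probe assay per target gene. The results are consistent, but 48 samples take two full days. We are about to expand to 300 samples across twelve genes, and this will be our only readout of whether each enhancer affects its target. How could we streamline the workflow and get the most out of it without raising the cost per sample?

I'd move to 96-well cultures, direct cell lysis and multiplexed qPCR. Dropping the columns saves the most time, and multiplexing should offset the cost of the lysis reagent, though check that against your prices.

Seed about 5,000 to 10,000 cells per well. At harvest, wash with cold PBS and use about 50 µl of an RT-qPCR lysis reagent with DNase. If each sample only needs its own target measured, put 1 to 2 µl into duplicate 10 µl one-step reactions, with the target and two stable references on different dyes. All 300 samples then fit on two 384-well plates with controls, about two days' work from harvest. If you need all twelve genes in every sample, keep two-step RT and run three or four multiplex panels from each cDNA.

First, compare old and new workflows on about twelve samples, including known knockdowns. Look for matching fold changes, 90 to 110% efficiency and multiplex Cq values within about half a cycle of singleplex. Limit the primers for any abundant reference. For targets beyond about Cq 32, use magnetic beads or 96-well column plates instead.

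Since this is your only readout, I'd spend some of the savings on a second assay per gene. Enhancers can alter promoter choice or polyadenylation with little change in total mRNA, so a single probe can give a consistent but misleading negative. Pair an assay spanning constitutive exons with one in the distal 3′UTR or an alternative first exon, wherever fibroblast RNA-seq shows more than one isoform. UTR assays also detect genomic DNA, so include no-RT controls. Try these on stored cDNA from your earlier negatives, and follow up any shift in the ratio with RACE.

Put non-targeting and positive knockdown controls on every culture plate, keep passage and confluence matched, and favour three independent cultures over extra technical replicates. Freeze the spare lysate at −80°C so you can revisit surprises without repeating the knockdown.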